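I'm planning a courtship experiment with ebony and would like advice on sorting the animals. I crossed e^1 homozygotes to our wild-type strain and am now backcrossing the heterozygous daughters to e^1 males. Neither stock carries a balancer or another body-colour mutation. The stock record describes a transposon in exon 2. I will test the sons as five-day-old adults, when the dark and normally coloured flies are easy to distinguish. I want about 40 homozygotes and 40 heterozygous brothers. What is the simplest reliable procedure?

Sort them by body colour, as usual. Your cross produces only two genotypes, and you are testing them at an age when they look different.

Trouble with e^1 arises when animals cannot be classified by eye and someone relies on PCR across the annotated insertion. Mutant DNA can give a wild-type-sized band there, which makes e^11, with its deletion of about 500 bp, the better choice for such work. Laboratories have had mixed results, so amplify the site from your own dark adults if you ever need a molecular assay. Your present calls do not depend on where the lesion lies.

1. Continue crossing virgin e^1/+ females to e^1/e^1 males in several replicate vials, keeping food and density similar.
2. Remove the parents before their offspring emerge, so the generations cannot mix.
3. Collect sons shortly after eclosion and house them individually. Collect about 100 to allow for losses and uneven numbers.
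4. Once pigmentation has developed, compare each male with age-matched homozygotes and known heterozygotes under the same light. Record fully dark males as e^1/e^1 and their lighter brothers as e^1/+. If you use anaesthesia, allow at least a day for recovery.
5. Count both classes. Expect about half of each, and review the parents and culture conditions if the ratio is far off.
6. Test at five days, interleaving genotypes at the same time of day and using females of one strain and age. Automated scoring is helpful because an observer can see the colour.
7. Confirm each male's colour after recording, then compare courtship between groups, accounting for vial and test day.

Describe the result as a comparison of e^1 homozygotes with heterozygous brothers, since this cross produces no homozygous wild types. You can keep your current stock, and you need no primers.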